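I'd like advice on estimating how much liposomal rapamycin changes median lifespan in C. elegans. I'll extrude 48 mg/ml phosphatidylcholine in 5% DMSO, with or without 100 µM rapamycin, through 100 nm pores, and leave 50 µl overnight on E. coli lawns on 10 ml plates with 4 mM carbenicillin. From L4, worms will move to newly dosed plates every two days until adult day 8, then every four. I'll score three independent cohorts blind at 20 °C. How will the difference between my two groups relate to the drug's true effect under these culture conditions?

Rapamycin is poorly soluble in water, so it partitions into the liposome bilayer, and worms swallow it as they graze. Each plate receives nominally 5 nmol, concentrated at the lawn, and regular transfers renew the supply. Carbenicillin limits bacterial growth in both groups.

The vehicle could affect lifespan, since each plate also gets 2.4 mg of phosphatidylcholine, which worms can use as food. However, your controls receive the same lipid, along with the same DMSO (about 0.025% once dispersed), antibiotic and handling. Those shared effects set the baseline against which you measure the drug, and blind scoring guards against biased death calls.

The difference in median lifespan should therefore be a fair estimate of the true effect of this rapamycin regimen under your conditions, with sampling error that could fall in either direction. Calculate the difference within each cohort, then report the combined estimate with a confidence interval that reflects variation between cohorts. With roughly 100 worms per group per cohort, expect individual cohort differences to scatter by a day or two.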